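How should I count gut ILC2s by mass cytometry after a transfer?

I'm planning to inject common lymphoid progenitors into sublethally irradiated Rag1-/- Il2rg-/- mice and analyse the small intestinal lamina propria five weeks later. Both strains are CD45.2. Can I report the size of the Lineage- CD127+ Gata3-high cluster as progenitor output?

Most people credit that whole cluster to the donor, but clustering can't establish origin. In the related Rag2-/- Il2rg-/- strain, ungrafted lungs sometimes contain a few matching cells, negative for ST2 and CD25. Reports conflict between labs, and your strain's intestine needs its own test.

Run about three irradiated, uninjected hosts beside wild-type gut, with equal event numbers. If only wild type fills the cluster, go ahead. Requiring ST2 and CD25 is useful in lung but unvalidated in gut, so if hosts contribute cells, use CD45.1 donors and gate on that label first.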